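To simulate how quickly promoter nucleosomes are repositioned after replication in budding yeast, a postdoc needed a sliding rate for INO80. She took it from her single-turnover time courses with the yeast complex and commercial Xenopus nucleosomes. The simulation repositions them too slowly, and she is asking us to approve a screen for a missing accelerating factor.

Remeasure the rate on nucleosomes containing yeast H2A, H2B and H3 before starting any screen. Keeping Xenopus H4 is fine. Frog octamers can slow yeast INO80 some forty- to fiftyfold, so the missing accelerator may simply be its own histones. Run old and new substrates on identical DNA with 40 nM enzyme and 10 nM nucleosomes at 10°C, and fit an exponential to each. Rerun the simulation from the matched rate, allowing for temperature and remembering that artificial positioning DNA may behave differently from promoters. Then see whether a gap remains.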